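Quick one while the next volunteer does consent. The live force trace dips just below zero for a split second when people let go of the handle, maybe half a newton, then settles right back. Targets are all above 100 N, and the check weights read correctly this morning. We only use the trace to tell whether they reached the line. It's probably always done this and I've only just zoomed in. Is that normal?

Yes, that's normal. A brief dip on release is usually just the handle and sensor springing back, or a small overshoot from the filtering.

Half a newton is at most 0.5% of your targets, and it comes after the squeeze, so it can't affect whether someone reached the line. The trace returns to zero and the check weights read correctly, so there is nothing to adjust. Go ahead with your next volunteer.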